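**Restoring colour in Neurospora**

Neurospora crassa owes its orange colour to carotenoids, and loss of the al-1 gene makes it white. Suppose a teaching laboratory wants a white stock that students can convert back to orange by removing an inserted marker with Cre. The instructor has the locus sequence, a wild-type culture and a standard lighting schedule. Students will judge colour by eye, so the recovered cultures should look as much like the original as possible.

The customary choice is an intron, on the assumption that splicing will discard whatever Cre leaves. That assumption is unreliable in fungi, whose introns are often only about 50 bp long. A residual 34 bp loxP can markedly impair the gene although the donor, branch point and acceptor all survive. Its inverted repeats may fold and disturb splicing, though this mechanism is unproven. The visible consequence is faint, delayed colour in correctly excised cultures.

A complete cassette can also abolish colour from immediately before the coding region, where the residual site may have hardly any effect. This is the preferred location whenever recovery matters.

Begin by confirming the start codon. Design homology arms that abut about 7 bp upstream of it, with no native DNA lost. Between them, put a fusion of thymidine kinase and an antibiotic resistance gene, bounded by loxP sites in direct orientation. Spell out the sequence that excision will produce, eliminate unnecessary cloning bases and choose the orientation that creates no additional start codon.

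After transformation, purify a correctly targeted isolate and establish that it is white. Expose its protoplasts to Cre protein, then select for marker loss with fluorodeoxyuridine. About 60 µg/L is a starting concentration borrowed from another fungus and needs adjusting. Protoplasts given no Cre reveal background survival.

Examine survivors by PCR using two primers around the insertion and a third within it, arranged to distinguish all three alleles. The excised product is longer than wild type by the scar, so contaminating wild-type nuclei can be recognised. Set aside isolates that also retain the cassette band.

Finally, grow several verified excisants alongside the white stock and wild type, with equal inocula and lighting. Record when colour appears and how deep it becomes, and base the class's scoring day and standard on those observations. This also tests the design, which has scant supporting evidence and mixed results across laboratories. Some genes may object to an upstream scar, and long introns may accept one.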